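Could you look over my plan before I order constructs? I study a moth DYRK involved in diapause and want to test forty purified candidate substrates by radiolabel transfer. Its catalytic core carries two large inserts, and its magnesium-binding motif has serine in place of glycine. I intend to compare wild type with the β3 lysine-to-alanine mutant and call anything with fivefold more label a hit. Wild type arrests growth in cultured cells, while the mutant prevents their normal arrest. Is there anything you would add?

Order several candidate inactive mutants now, and measure their activities before choosing one for the screen. With inserts and an altered motif like yours, a DYRK can retain around half its activity after losing the β3 lysine. Real substrates would then differ only about twofold between your reactions, and your fivefold cutoff could reject every one.

The cell result offers no protection. A substantially active mutant can be strongly dominant negative, and much weaker enzymes can leave cells unaffected, because expression and partner binding may also matter.

1. Build the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, changes at any atypical loop residues and a catalytic-aspartate mutant. Include the serine-to-glycine change as well, since restoring the consensus can lower activity.
2. Try wild type on generic substrates such as casein and myelin basic protein. Run a time course on the best one and choose a point in the linear range.
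3. Test all the proteins together at equal amounts, beside a mock purification. Replicate enough to distinguish full from half activity, use a single unsaturated exposure and plot everything on one linear axis.
4. Express each result as a percentage: 100 × (mutant − mock) / (wild type − mock).
5. Take a mutant that purifies well and measures near background into the forty-protein screen. This choice largely sets the contrast you can see.
6. Tabulate activity, expression and cell phenotype for each construct. Measure transgene and total transcript, since the endogenous gene may be turned down, and protein if possible. Check viability, because a toxic inactive mutant can imitate growth arrest.
7. Once you have a native substrate, remeasure residual activity on it.

The evidence for such high residual activity is limited, and its frequency is unknown. Your lysine mutant may prove perfectly suitable, and step 3 will tell you.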